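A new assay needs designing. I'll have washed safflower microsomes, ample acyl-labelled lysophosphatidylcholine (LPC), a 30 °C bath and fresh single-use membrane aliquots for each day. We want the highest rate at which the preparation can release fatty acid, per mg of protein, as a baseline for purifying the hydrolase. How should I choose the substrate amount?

Repeated thawing would be the usual concern, but single-use aliquots dispose of it.

I'm inclined to load up on substrate, and strong conditions can change which product wins. Over-reducing an antibody fragment before attaching it to liposomes probably exposes extra sites, giving less of the singly linked form. Similarly, LPC well above safflower's own pool, about 14 nmol/mg, can tip the products from phosphatidylcholine toward fatty acid, by an unknown route.

That is an error when one wants the split at native substrate levels. I've been asked for maximal hydrolytic capacity, and stopping at the native level could understate it. I'll do ordinary saturation kinetics, raising LPC until the initial rate of fatty acid release stops increasing, and assay there, within the range linear in time and protein.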